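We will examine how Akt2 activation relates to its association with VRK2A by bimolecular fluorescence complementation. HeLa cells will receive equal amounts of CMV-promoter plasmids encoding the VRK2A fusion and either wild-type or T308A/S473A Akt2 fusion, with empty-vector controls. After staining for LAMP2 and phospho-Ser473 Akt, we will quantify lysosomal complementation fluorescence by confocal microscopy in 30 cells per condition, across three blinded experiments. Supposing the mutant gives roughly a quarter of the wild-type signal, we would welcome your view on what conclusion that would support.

Follow an Akt2 fusion from the moment it is made. It first has to fold and accumulate, and equal plasmid amounts do not guarantee equal protein. Your phospho-Ser473 stain cannot check this, because the mutant lacks the epitope and endogenous Akt contributes signal. Still, expression alone would need to be roughly fourfold lower to explain the result. These alanine substitutions generally leave Akt well expressed, and they spare the turn-motif site that supports its stability. With the same promoter and tag, such a large deficit is unlikely, and a tag blot would readily confirm that.

Over the following hours, wild-type Akt2 cycles between phosphorylated and unphosphorylated states, while the mutant cannot be activated normally. When either meets VRK2A for long enough, the fluorescent fragments join essentially irreversibly and then mature. The trapped pair can subsequently gain or lose phosphate and move before fixation. You therefore see accumulated encounters, and phospho-staining does not report the state of Akt2 when it bound. This limits claims about timing, but both constructs face the same trap. Trapping tends to make weak interactions look stronger, so it is an unlikely source of a fourfold deficit. Whole-cell fluorescence from the same images will show whether the mutant forms fewer complexes overall or mainly has fewer at lysosomes.

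I would take the result as support for the conclusion that intact activation sites, and most likely their phosphorylation, promote Akt2 association with VRK2A as measured in the LAMP2 compartment. Those sites are Thr309 and Ser474 in Akt2's own numbering. The remaining quarter could be weaker binding or spontaneous fragment assembly, which empty vectors do not measure, so describe the association as strongly reduced. The result would not by itself show that catalytic activity is required, that binding is direct, or that the pair first meets on lysosomes.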